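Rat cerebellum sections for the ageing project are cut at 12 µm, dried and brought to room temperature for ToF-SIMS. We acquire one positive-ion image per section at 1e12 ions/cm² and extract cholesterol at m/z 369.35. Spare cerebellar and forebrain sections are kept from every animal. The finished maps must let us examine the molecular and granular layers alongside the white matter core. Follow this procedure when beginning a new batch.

1. Select water clusters first. Both layers are grey matter, where water's ionisation enhancement helps make cholesterol clearly visible.
2. Do not substitute 70 keV Ar/CO2 for the sake of gentleness. Signal also requires efficient ejection and ionisation, and this beam can leave both layers nearly black. Even 40 keV C60, which fragments more, gives higher counts.
3. Treat C60 as a candidate to be tested, because its grey-matter sensitivity is excellent in some labs and very poor in others.
4. Tune water to about 20,000 molecules at 70 keV, from n = 70,000 eV / (0.20 eV/u × 18 u). This is the positive-mode optimum for films and a reasonable starting point.
5. Compare beams on the spares at identical dose, since the rankings are thinly supported and vary with sample. Average counts / (dose × area) across five fields each of cortex and corpus callosum, then confirm that the cerebellar layers are visible.
6. Check white-to-grey contrast against independent concentration measurements, because suppression can mimic depletion.
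7. Reassess for negative mode or depth profiling, where C60's lead over Ar/CO2 cannot be assumed.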